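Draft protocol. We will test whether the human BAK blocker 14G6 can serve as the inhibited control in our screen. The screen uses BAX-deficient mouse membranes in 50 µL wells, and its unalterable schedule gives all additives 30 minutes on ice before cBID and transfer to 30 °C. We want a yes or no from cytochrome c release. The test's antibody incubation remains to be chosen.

Comments. Release through BAX is no concern, since these membranes lack it.

Conditions that suit one target can hide a reagent's ability against another. That may well happen here, because 14G6 binds mouse BAK slowly and needs pre-incubation at 30 °C to inhibit efficiently. A cold test would mislead about species reactivity. However, you are asking whether it works on the screen's schedule, and success after warming could not change that answer.

1. Incubate membranes with and without antibody, at the intended screening concentration, for 30 minutes on ice.
2. Add cBID and transfer to 30 °C, keeping the usual unactivated controls.
3. Accept or reject the antibody as a control for this screen.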